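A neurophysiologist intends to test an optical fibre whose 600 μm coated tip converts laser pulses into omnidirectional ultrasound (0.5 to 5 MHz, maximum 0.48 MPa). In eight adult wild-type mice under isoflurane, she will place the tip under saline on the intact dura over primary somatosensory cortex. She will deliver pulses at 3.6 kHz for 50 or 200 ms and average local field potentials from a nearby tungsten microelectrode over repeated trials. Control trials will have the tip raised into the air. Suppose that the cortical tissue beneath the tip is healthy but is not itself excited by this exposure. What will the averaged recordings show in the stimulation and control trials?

The 3.6 kHz repetition rate is an audible frequency. Pulsed ultrasound can reach the cochlea through the skull and evoke cortical activity indirectly, and raising the tip into air would remove that route along with any direct stimulation. An auditory response could therefore pass this control.

For that to happen here, enough vibration would have to reach the ear and drive somatosensory cortex. The source is tiny and radiates in all directions, so its pressure falls roughly tenfold or more over the several millimetres to the cochlea. Each optoacoustic pulse lasts roughly a microsecond, giving a duty cycle below 1% and far less average power than a conventional transducer beam delivers. In addition, 3.6 kHz lies at the insensitive low end of mouse hearing, isoflurane dampens the spread of sensory activity, and the electrode is outside auditory cortex. An appreciable indirect response is therefore unlikely.

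Both averages should be essentially flat, with no evoked neural potential for either the 50 or the 200 ms train. Individual trials will contain the spontaneous activity of healthy anaesthetised cortex, but this is not locked to the stimulus and will shrink with averaging. Any pickup at the tungsten electrode would follow the pulses without physiological delay, and its 3.6 kHz component would be largely removed by the usual field potential filter. The stimulation trials should thus show no more neural response than the trials with the tip in air.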